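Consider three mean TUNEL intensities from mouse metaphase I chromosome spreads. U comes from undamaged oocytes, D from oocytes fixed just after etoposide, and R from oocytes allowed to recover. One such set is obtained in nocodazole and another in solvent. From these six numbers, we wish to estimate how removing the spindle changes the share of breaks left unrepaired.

The customary estimate is F = (R − U)/(D − U), whose weakness is that it assumes constant labelling efficiency. To see this, approximate the signal above baseline as aN, where N counts induced breaks and a is the signal per break. Then F = (a₁/a₀) × (N₁/N₀), with 0 marking fresh damage and 1 marking recovery. We want only the second factor.

If chromosome structure holds, a₁/a₀ should be near one. Damaged bivalents recovering without microtubules become disorganised, however, and a₁ appears to fall, probably through restricted enzyme access. F can then undercut the solvent value even though N₁ stays large.

A strong D vouches only for a₀. Normal chromosomes in the drug-only sample say nothing about a₁ either, because disorganisation needs damage as well as spindle loss.

No value of a₁/a₀ is established, so we need another measurement. Score cruciform shape and SMC3 and SMC4 axes after recovery, then calculate F per replicate from comet assays, where lysis eliminates the access term. Infer better repair only if comet F is lower too. Low TUNEL F with high comet F and disordered bivalents indicates unlabelled breaks.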